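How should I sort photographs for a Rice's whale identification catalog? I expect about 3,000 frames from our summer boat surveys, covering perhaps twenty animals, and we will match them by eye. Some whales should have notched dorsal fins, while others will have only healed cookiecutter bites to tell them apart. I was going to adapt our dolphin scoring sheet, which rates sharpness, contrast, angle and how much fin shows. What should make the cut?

Keep every frame with a readable fin or body feature, whatever its angle or distance. Sunken cookiecutter scars can stand out in oblique views, so the dolphin sheet's angle penalty could remove useful evidence for your plain-finned whales.

Split the sheet into two grades. For image quality, add focus (1 excellent, 4 moderate, 9 poor) to contrast (1 ideal, 3 reasonable, 9 poor). If the fin appears, make a second grade by also adding angle (1 perpendicular, 2 slight, 9 oblique) and fin visibility (1 complete, 8 obstructed). Either total is poor at 12 or more. A perfect oblique shot thus gets 2 for quality but 12 for the fin. Neither number measures scar readability, so inspect the marks before rejecting anything.

Catalog each whale's best views from both sides and several angles. To confirm a match, require two agreeing examiners and one conspicuous feature, with multiple body marks if the fin is plain. Cut only the frames too distant, blurred or incomplete to show detail.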